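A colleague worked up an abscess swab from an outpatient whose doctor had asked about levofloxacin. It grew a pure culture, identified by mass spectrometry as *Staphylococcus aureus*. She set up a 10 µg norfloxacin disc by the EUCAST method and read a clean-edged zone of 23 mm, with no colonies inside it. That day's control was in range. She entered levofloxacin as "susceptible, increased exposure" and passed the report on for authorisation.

Her result is correct and can be released.

A 23 mm zone would deserve a second look in a species whose zones are normally much larger. *Staphylococcus pettenkoferi* usually gives around 36 mm, so a levofloxacin-resistant isolate can shrink to 22–25 mm and still clear the 17 mm cutoff. Although the evidence for that is limited, it is enough to hold such a result and measure the minimum inhibitory concentration (MIC). This isolate, however, is *S. aureus*. The screen is well validated for it, and 23 mm is an ordinary diameter, so there is no large loss of zone hidden behind the pass.

Authorisation follows the routine steps.

1. Check that the identification reaches species level and that the tested growth was pure. Both conditions are met.
2. Check the method and control. She used the correct disc under EUCAST conditions, and the control was acceptable.
3. Check the reading. The edge was clear, and there was no growth within the zone to investigate.
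4. Compare the diameter with the cutoff. At 23 mm, it meets the requirement of at least 17 mm, making the screen negative.
5. Check the inferred category. A negative screen permits levofloxacin to be reported as I, meaning "susceptible, increased exposure", which is what she entered. It should not be changed to S, because the category tells the prescriber that the higher-exposure regimen is needed.
6. Release the report with the laboratory's usual explanation of that category.

Had the zone been below 17 mm and the drug still been wanted, the next step would have been to test levofloxacin itself, since some isolates resist norfloxacin alone. As things stand, an MIC would add cost and a day's delay without resolving any real doubt. The report goes out unchanged.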